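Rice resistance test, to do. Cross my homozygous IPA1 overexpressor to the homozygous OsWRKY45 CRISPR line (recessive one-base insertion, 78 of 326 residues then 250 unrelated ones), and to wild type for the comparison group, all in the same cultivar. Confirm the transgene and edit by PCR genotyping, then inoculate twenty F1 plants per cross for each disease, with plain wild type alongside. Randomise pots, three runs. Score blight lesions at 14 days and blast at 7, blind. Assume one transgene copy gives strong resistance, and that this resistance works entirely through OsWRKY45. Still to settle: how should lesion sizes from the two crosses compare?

It helps to write out what each F1 inherits. Your overexpressor supplies one transgene copy and a normal OsWRKY45 allele to both crosses. The CRISPR parent adds an edited allele, while the wild-type parent adds a second normal one. You are therefore comparing OsWRKY45 heterozygotes with plants carrying two normal copies, all hemizygous for the transgene. Because the edit is recessive, both groups have working OsWRKY45. PCR will find the transgene and the edit as expected, but detecting the edit does not make these plants knockouts.

Could the frameshift leave some activity? With only 78 native residues, the product should lack the WRKY DNA-binding domain, so useful function is unlikely, and any remnant would be trivial beside the intact allele. Interference by the abnormal protein, or a large effect of halving the dose, would run against the stated recessiveness. If the CRISPR parent still carries Cas9 and its guide, the incoming normal allele could be edited in the F1, giving variable or mosaic plants. That is a concern only if the cassette was retained, which a quick PCR will settle.

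You should expect similarly small lesions in both crosses, for both blight and blast, and clearly larger ones in plain wild type. That will happen even though the resistance depends entirely on OsWRKY45, so it must not be read as evidence of independence.

To test the dependence, self the F1 and select F2 plants that carry the transgene and are homozygous for the edit, about 3 in 16 if the loci are unlinked. Alternatively, backcross to the CRISPR line, which gives about 1 in 4, all with one transgene copy. Genotype by sequencing, and compare with siblings of matching transgene dose that retain functional OsWRKY45, including the mutant alone as well. The homozygous edited overexpressors should then lose the resistance, with lesions like those of the mutant alone.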